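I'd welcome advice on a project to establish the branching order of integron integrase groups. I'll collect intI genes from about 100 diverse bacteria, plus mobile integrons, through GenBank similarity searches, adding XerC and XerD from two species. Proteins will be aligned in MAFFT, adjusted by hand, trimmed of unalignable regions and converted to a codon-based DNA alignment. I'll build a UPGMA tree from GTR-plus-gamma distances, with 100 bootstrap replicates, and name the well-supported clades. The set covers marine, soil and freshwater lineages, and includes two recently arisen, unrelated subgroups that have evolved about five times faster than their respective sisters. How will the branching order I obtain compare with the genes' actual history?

Well-supported clades would seem to reflect ancestry, but could the method itself create them? Here it could, because UPGMA assumes equal evolutionary rates, and GTR-plus-gamma does not correct rate differences between lineages. A fivefold acceleration makes each fast subgroup's split from its sister look roughly three times older. Both will tend to be placed too deep, leaving their slower sisters grouped with other relatives. Bootstrapping can strongly support this consistent error.

Expect many shallow groups to survive, but the branching order around those subgroups to be wrong. Before naming clades, use maximum likelihood on the proteins, root with XerC and XerD, and compare trees with and without the fast subgroups.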